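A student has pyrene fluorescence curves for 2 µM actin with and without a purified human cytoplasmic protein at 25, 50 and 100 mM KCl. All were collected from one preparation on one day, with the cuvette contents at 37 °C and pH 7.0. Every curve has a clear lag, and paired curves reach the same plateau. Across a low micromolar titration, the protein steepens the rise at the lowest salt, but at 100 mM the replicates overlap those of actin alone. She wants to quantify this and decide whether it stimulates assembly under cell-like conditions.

Begin with the source of the signal. Pyrene-actin is brighter in filaments, so fluorescence is F = F₀ + aP, where P is the concentration of polymerized actin and a is the brightness gained per unit of polymer.

Polymer grows at filament ends. With a concentration N of growing ends and a free monomer concentration C, dP/dt = N(k₊C − k₋), where k₊ and k₋ describe addition and loss. The observed slope is therefore dF/dt = aN(k₊C − k₋).

A nucleator increases N. However, buffer and temperature also affect spontaneous nucleation and the rate constants, so each sample needs a reference made under identical conditions. This gives the usual measure, R = maximum slope with protein ÷ maximum slope of actin alone. The matching plateaus support treating a as equal within each pair, so it cancels.

Next ask whether an R near one could misrepresent cell-like conditions. That can happen when salt is raised in a cool, alkaline assay. Screening weakens binding while the help that warmth and lower pH give to assembly is missing. Here the cuvettes were already at 37 °C and pH 7.0, which suits a human cytoplasmic protein. There is no mismatch to correct, and the ordinary analysis applies.

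1. Fit a line to the steepest region of each curve, using a consistent fitting rule.
2. Divide each slope by the mean actin-only slope at the same KCl concentration.
3. Plot R against protein concentration for each salt, including uncertainty from both sets of replicates.
4. Read R above one at 25 mM as evidence that the preparation is active.
5. Read R indistinguishable from one at 100 mM as no detectable stimulation.

She can report that stimulation is salt-sensitive and undetectable under these cell-like conditions over the concentrations tested. That conclusion concerns bulk assembly by this protein alone and leaves other activities, such as capping, open.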